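Organoid researchers might take it for granted that a cAMP-making enzyme placed outside cilia is a negative control for one inside them. With prolonged activation, both change cell fate, possibly because so much cAMP overwhelms the separation between compartments.

Channel physiologists can be misled as well. Overexpressed TRPM6/TRPM7 channels reportedly withstand magnesium-ATP, whereas native ones are considerably inhibited, for reasons still unsettled. These cases share a pattern, in which an expected difference fades under artificial abundance.

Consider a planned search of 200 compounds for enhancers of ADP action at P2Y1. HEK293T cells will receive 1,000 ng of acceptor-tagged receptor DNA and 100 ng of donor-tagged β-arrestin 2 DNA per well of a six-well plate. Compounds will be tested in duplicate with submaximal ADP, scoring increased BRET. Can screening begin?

The search needs a difference to show through a heavy dose of one protein, and heavy doses tend to compress differences. Receptor is the abundant item here, and its sensitivity to ADP is at stake, like the enzyme's dependence on location or the channel's inhibition. Because P2Y1 is constitutively active, the excess recruits arrestin without agonist. Little room remains for an increase, so real enhancers could be discarded.

Reduce receptor expression before screening. Keeping arrestin at 100 ng, step receptor DNA down about threefold at a time from 1,000 to 1 ng, with empty vector as filler. Read vehicle, 10 µM ADP and 10 µM MRS2500 at 15 minutes. Avoid levels where only the inverse agonist, MRS2500, moves the signal. Take the level with the strongest reproducible ADP rise, and set the submaximal concentration there.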